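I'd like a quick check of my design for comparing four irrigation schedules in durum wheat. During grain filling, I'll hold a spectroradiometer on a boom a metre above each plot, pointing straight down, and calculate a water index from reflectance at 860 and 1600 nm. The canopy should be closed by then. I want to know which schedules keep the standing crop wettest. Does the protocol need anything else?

Your design will do. An extra precaution applies when this index is measured with a leaf clip, because durum flag leaves read wetter from the lower face, and the operator's choice of face can mimic a treatment effect. From your boom, nobody chooses a face. The leaves, however they hang, are part of the canopy you want to measure, so you need no leaf-face protocol. Measure under clear skies near midday, take frequent white references, and keep the viewing height constant. Then compare plot means of (R860 − R1600)/(R860 + R1600) as planned.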